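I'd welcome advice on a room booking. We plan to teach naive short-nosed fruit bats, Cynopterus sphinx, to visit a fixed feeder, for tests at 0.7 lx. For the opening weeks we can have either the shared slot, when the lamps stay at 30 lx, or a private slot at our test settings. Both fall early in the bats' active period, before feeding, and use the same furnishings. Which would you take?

Motivation would be most people's first thought, but your bats will be awake and hungry in either slot. The bigger difference is that the private one makes them learn with only the faint cues of the test. An animal can often get by on a few glimpses of somewhere familiar, when those glimpses would never have taught it the place.

Egyptian fruit bats may fail to learn a perch in near darkness, although they manage there after lit training, probably by remembering what they saw. Your species also depends heavily on vision, so I suspect that the private slot could cost you weeks and make capable bats look untrainable. Their eyes may cope better at 0.7 lx, though, so it needs checking.

I'd take the shared slot and teach the location in the light first. Put the feeder in its permanent position and work to 80% success on two consecutive days. Then move to 0.7 lx, alter nothing else, and retrain to that standard before testing. If you want to know whether later cohorts need this, start a few bats dim alongside them. Should those stall while the others pass at both levels, keep the lit stage for everyone.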